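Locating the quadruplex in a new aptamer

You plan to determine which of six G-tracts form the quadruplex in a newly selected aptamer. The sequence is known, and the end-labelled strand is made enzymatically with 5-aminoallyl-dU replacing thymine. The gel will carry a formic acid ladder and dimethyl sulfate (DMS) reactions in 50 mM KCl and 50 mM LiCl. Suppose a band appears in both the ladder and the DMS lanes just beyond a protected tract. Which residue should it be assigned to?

Check the sequence for an aminoallyl-dU at that point. In enzymatically made aptamer DNA, these residues are cleaved in both the formic acid/piperidine and DMS/piperidine reactions. Their bands mimic exposed guanines, so matching the lanes cannot identify them, and counting them as purines can move protection to the wrong tract.

Why does the strand break there? The mechanism is unknown, including whether hot piperidine alone would do it. You don't need that answer to read the gel, because the remedy depends only on where the modified residues are.

Mark those positions on the sequence and use a ladder made from the modified strand. Assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU, without forcing a band at every modified site. To check band identity, run DMS/piperidine reactions of this strand and its thymine counterpart in lithium, in neighbouring lanes. Compare patterns, as mobility can differ.

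Set the aminoallyl-dU bands aside, and select the quadruplex tracts by potassium protection at guanines.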